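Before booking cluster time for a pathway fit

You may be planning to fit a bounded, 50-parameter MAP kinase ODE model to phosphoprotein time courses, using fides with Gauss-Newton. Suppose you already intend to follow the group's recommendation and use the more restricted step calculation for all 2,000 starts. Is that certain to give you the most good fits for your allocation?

1. Treat it as a good bet with no guarantee. For poorly identifiable biochemical models in this setup, solving in the gradient–Newton plane beats exact subproblem solving on successes per gradient evaluation about three times in four. Occasional models favor exact solving by up to roughly threefold, and results differ between labs.

2. Select the two-dimensional solver with repeated reflections and plausible finite bounds. Permitting only one reflection loses around 40% of the efficiency on some models, and removing bounds consistently lowers it.

3. Run your first 100 starts, then repeat them with only the solver changed to exact. Sharing starts keeps a lucky draw from favoring either solver.

4. Pool the results and mark runs within two negative log-likelihood units of the best, so that both face one standard. Add starts if only a handful qualify, because tiny counts mislead.

5. Compare marked runs in total and per gradient evaluation, since gradients consume your allocation.

6. Switch only for a clear advantage. Otherwise, finish the 2,000 starts with the two-dimensional solver.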